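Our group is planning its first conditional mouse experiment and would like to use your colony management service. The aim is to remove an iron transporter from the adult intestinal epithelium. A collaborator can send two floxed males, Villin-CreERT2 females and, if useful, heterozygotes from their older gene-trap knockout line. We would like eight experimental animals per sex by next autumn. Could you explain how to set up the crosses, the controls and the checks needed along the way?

You can get there in two crosses. Mate the floxed males to the Villin-CreERT2 females, then cross Cre-positive flox/+ offspring to flox/flox mice. If the males are homozygous, they can serve again, and a quarter of the pups will be Cre-positive flox/flox. Plan on 80 to 100 pups for eight per sex, and allow eight to nine months plus quarantine. Heterozygous males may add a generation. Skip the gene trap, since it affects every tissue throughout development. Splicing around its cassette could also leave some transporter that Cre cannot remove.

Use Cre-negative flox/flox littermates as your main controls, with identical tamoxifen treatment. Add a small tamoxifen-treated Cre-only group for Cre toxicity and oil-treated Cre-positive flox/flox mice for leakiness, housed separately to avoid tamoxifen carryover.

Confirm genotypes on arrival, and set up a PCR distinguishing wild-type, floxed and deleted alleles. Run it on ear samples each generation to catch unwanted germline deletion.

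At eight weeks, a usual regimen is 75 mg/kg tamoxifen intraperitoneally daily for five days, subject to your animal protocol. Pilot it in three or four mice, checking RNA and protein in isolated duodenal epithelium a week later, with liver as a negative control for recombination. Check again at the endpoint, because undeleted crypts can repopulate the gut.

Keep dietary iron fixed, and follow weight and haemoglobin from baseline, as anaemia can develop within weeks.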